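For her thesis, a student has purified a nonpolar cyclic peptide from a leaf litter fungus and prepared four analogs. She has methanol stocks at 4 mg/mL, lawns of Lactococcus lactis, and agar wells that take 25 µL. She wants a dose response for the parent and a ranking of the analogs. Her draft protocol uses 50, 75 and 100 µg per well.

**Question 1. If all three doses leave the lawn intact, what can she conclude?**

She can conclude only that those loadings give no zone. Diffusion theory predicts larger zones with more compound, and low solubility predicts a plateau, since a saturated solution keeps supplying material. Nevertheless, a hydrophobic peptide may give its widest zone at a few micrograms and none at tenfold more. Her doses span only a factor of two and could all lie above the active range. Little evidence exists on how widespread this is, so she must test her own system.

**Question 2. How should she set up the experiment?**

She should begin with 0.05, 0.5, 5, 50 and 100 µg of parent, each in 25 µL, plus methanol alone. Dividing mass by volume gives 0.002, 0.02, 0.2, 2 and 4 mg/mL. Next come roughly twofold steps on each side of the best dose, especially between the last dose that inhibits and the blank above it. Wells need enough separation for the biggest pilot zone plus a margin, even if an intermediate dose made it.

Any blank high dose should be repeated alongside an active dilution of the same stock. If only the dilution inhibits, neither degradation nor an insensitive lawn explains the blank. She can compare analogs near the parent's optimum first, but must run the complete series before calling one inactive.

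**Question 3. What should she do if the zones rise and then fall?**

She should plot everything, blanks included, and state the lowest active, best and highest active doses. A rising or saturating fit must not cross the decline. She can also look for precipitate and read every concentration of a broth dilution series. Persistent inhibition in concentrated broth cultures would point toward a delivery problem in agar, though these checks cannot establish the cause.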